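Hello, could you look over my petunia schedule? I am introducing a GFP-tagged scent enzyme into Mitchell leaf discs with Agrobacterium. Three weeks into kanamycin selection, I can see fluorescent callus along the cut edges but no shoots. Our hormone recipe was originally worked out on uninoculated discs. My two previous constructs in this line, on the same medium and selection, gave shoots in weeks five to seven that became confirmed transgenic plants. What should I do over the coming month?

Your previous constructs became transgenic plants on this very medium, with shoots appearing after week three. Recipes developed without inoculation sometimes cannot regenerate infected cells under selection, and then different auxins need testing at closely spaced doses. Yours has already shown that it can, so carry on normally.

Move the discs to fresh plates of the same selective medium every two weeks. Look for fluorescent shoots from week five, take one per disc, and root them under selection. Then confirm integration and the absence of residual Agrobacterium as you did before.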